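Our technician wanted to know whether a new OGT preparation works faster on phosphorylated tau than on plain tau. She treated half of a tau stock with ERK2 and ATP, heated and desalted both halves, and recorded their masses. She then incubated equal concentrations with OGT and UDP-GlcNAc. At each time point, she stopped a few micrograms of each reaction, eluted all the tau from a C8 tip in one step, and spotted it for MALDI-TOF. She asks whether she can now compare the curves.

She can compare them in the ordinary way. Putting the kinase first is a problem when someone later needs to select highly glycosylated tau from C8 fractions. Phosphorylated tau does not sort detectably by sugar content on that column, so preparative work calls for glycosylation and enrichment before phosphorylation.

Here all the tau was eluted together. The tip served only to remove salt, and the quantity of interest is the average for the whole reaction. No step relies on separating glycoforms. Her question also requires the phosphate to be present before OGT acts, so her order is correct.

For each time point, she should subtract the mass of that same substrate before OGT was added and divide by 203 Da. Using each substrate's own baseline prevents phosphate from being counted as sugar. She can then plot mean GlcNAc count against time and compare the early slopes, with replicate reactions to show the uncertainty. Any increase is likely to be modest, and phosphorylated tau gives broad mass peaks, so she should determine their centroids consistently.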